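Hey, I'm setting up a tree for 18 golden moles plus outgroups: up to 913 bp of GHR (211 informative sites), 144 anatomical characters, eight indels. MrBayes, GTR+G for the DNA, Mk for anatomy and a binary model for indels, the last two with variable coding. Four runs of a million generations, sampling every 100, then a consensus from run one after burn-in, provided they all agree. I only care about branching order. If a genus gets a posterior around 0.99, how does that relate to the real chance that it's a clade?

A posterior of 0.99 means about a 99% chance that the genus is a clade, given your data, models and priors.

Could the variable coding be deciding that? It corrects for the absence of constant characters from your matrix, which would otherwise inflate the estimated amount of change. Its main effect is therefore on branch lengths. It can tip a closely balanced node, but is unlikely to create or overturn one at 0.99, particularly with 211 informative DNA sites contributing. It is also the appropriate correction for characters recorded because they vary, so I'd keep it. Taking the consensus from run one is fine too, since four agreeing runs are sampling the same distribution.

So read 0.99 as strong evidence that the genus really is a clade. It isn't an exactly calibrated one-in-a-hundred error rate, because the models simplify evolution and GHR is a single locus, so the real chance is probably somewhat lower. You can go ahead as planned and report that genus as strongly supported.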